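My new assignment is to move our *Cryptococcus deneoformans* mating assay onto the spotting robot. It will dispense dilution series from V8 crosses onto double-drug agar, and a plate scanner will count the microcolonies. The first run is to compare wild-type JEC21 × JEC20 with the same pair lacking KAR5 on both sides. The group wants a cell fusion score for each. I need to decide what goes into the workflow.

I should add a microscope step and take the fusion score from there. I will tag one parent with Nop1-GFP, start both crosses together on V8, and inspect about 100 tube-joined pairs from each at 24 hours. My score will be the fraction with fluorescence in both cells.

The scanner still counts things that grow on two drugs. For this mutant pair, that number drops to around a third of wild type while joined cells fuse about normally, and automation cannot remove that mismatch.

Why does it happen? The cause has not been pinned down. Nuclei in this species often fuse soon after the cells, and losing KAR5 from both parents reduces that. Products with separate nuclei might arrest or die, though some do grow as hyphae on mating medium. There might instead be fewer pairs, from the deletion or from strain differences. I cannot treat the gap as survival.

Neither explanation changes my workflow. I will name the scanner column "colony yield" and flag failed fusion of joined cells only when mixing is reduced.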